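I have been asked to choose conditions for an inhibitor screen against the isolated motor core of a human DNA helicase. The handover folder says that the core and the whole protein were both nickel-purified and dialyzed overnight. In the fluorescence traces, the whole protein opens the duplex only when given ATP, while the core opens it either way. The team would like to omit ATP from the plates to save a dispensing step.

First I need A260/A280 for both proteins, blanked against dialysis buffer. Clean protein reads about 0.6. If the core reads near 1, it may have brought nucleotide from the cells, and my screen would run on fuel that could vary between batches. One night of dialysis doesn't settle this. Nor does the whole protein's behavior, since constructs can retain different amounts.

I'll set some core aside and dialyze the rest against fresh buffer until the ratio settles near 0.6, checking for nucleic acid if it won't fall. After confirming intact protein by SDS-PAGE, I'll assay both portions at equal concentration, with and without ATP.

If the redialyzed core works only with ATP, carryover is the likely explanation and ATP goes in the plates. If it fails both ways, I've probably damaged it. I also want a Walker A lysine-to-alanine core and a product gel. Activity that survives depletion or mutation would send me after nucleases or passive melting.

The evidence for such retention is indirect and narrow, so I'll let this retest decide the recipe.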